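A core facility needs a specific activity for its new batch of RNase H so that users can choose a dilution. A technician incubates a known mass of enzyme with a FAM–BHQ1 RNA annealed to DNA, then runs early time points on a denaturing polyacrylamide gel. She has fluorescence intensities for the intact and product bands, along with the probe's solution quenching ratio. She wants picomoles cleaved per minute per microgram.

**1. What would a quick calculation with the solution ratio get wrong?**

It could understate activity severalfold, leading users to add too much enzyme. Most of BHQ1's quenching can vanish in a denaturing gel, probably through chemical modification, so uncut probe may give over half the signal of equimolar product. Applying the solution ratio then exaggerates how much RNA remains.

**2. How should she obtain the specific activity?**

She should run equal amounts of intact and completely cleaved probe beside her samples and scan unstained. After background subtraction, f is the cleaved standard's signal divided by the intact standard's. Each sample's cleaved fraction is P/(P + f × S), with P for product and S for intact signal. She multiplies by the starting picomoles, takes the initial slope against minutes and divides by micrograms of enzyme.

**3. What should she verify before labelling the batch?**

The total P + f × S should hold steady across equally loaded lanes. Little is established about how f varies between probes and protocols, so she should rely on her own measurement.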